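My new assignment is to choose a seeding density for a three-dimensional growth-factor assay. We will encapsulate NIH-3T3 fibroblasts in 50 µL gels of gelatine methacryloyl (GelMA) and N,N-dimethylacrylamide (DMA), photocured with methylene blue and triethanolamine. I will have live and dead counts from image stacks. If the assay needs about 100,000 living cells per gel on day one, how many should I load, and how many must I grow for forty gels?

The answer depends on how many survive casting, so I have to settle that first. DMA kills these cells. With 4% DMA and a room-temperature cure, only about a third live, and simply tripling the input would fill my assay with dead cells. Dropping to 1% brings survival to about half, whereas curing the 4% ink at 4 °C roughly doubles it. I'll make the cold cure my priority and lower DMA too.

1. I'll prepare 4% GelMA with 2% DMA and our initiators, and chill the moulds and wash medium.

2. I'll cure a cell-free gel cold and confirm that it holds together for an hour at 37 °C. Cold both slows curing and sets GelMA physically, so looking solid isn't enough.

3. I'll add cells last, in small batches. Ice doesn't make waiting safe: thirty minutes there in 4% DMA, followed by a room-temperature cure, cuts survival almost in half.

4. I'll cure immediately at 4 °C, using 625 nm light for about ten minutes.

5. Most DMA will remain unreacted, so I'll wash each gel in 3 mL of medium for ten minutes at 4 °C, then warm it in fresh medium. The separate benefit of washing cold isn't established, but it costs little.

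6. I'll keep chilling time identical and measure stiffness in cold-cured gels and room-temperature controls. This chemistry ends up similarly stiff either way at 4% GelMA and 4% DMA, but prior chilling stiffens 7–15% GelMA with other initiators.

7. I'll count on days one and seven, because staining at once would miss later deaths. I expect roughly two-thirds viability on day one, recovering within the week.

Ignoring early division, the load is the target divided by the surviving fraction. Dividing 100,000 by two-thirds gives 150,000 per gel, or three million per mL. I'll grow six million cells plus a pipetting margin and cast them cold at that density.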